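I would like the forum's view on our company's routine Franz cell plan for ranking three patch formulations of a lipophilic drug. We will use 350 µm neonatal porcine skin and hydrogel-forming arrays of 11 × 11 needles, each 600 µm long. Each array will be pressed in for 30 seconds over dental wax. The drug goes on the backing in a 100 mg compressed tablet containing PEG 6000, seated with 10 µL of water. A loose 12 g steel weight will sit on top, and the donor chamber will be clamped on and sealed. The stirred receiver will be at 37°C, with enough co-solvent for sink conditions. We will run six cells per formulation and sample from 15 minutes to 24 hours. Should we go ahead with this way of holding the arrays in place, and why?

The weight has to stop the swelling array from lifting without damaging the skin. A 12 g mass exerts 0.012 kg × 9.8 m/s², or about 0.12 N. Shared among 121 needles, that is about 1 mN each, well below typical insertion forces. Over an assumed 0.5 cm² array it gives 0.12 N ÷ 0.00005 m², or 2.4 kPa. Even several times that pressure should not crush skin, so the load acts as a gentle retainer.

The 600 µm needles are longer than the 350 µm skin is thick, so some tips could pass through. That would depend mainly on the insertion press, and needles usually enter only part of their length. Any breach could inflate absolute delivery and let co-solvent reach the hydrogel, but changing the retainer would not prevent it.

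The tablet could also give way under the load. PEG 6000 melts near 60°C, so melting at 37°C is not a concern, but it will dissolve as the array draws up fluid. A loose weight follows a shrinking tablet down and a swelling array up, keeping the force constant. A rigid clamp could lose contact or tighten, and tape could loosen when wet, each to a different degree for each formulation.

Softened tablet might be squeezed over the edge, or the weight might tilt. However, the donor wall limits sideways movement, and spilled drug would mostly meet intact stratum corneum. Six cells per formulation should expose an occasional mishap, while the sealed donor prevents the stack from drying out.

The plan should go ahead as written. The weight can be expected, with fairly high confidence, to maintain contact for 24 hours and allow a fair ranking of the three formulations.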